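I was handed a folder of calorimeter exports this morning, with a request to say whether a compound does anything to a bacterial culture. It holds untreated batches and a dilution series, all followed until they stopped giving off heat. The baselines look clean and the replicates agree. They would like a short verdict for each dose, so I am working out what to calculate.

Above all, I must compare every metabolic phase with its untreated counterpart on both maximal rate and apparent affinity. Early slopes alone would let me overlook late damage, or two shifts that offset each other.

I'll draw heat flow P against total heat so far, H, and mark off phases by peaks and shoulders. Each gets its own fit of P = r0·H·(H0 − H)/(H0 − H + Hf), with H never restarting and H0 marking exhaustion. I'll write "no effect" only if the rate r0 and half-saturation constant Hf both hold steady throughout.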